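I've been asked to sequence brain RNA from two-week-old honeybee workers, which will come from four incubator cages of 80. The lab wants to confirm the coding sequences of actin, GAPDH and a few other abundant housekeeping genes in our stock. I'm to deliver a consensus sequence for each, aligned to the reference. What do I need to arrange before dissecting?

These cages will hold nurse-like and forager-like bees, since that split appears by day 8 even in darkness. It involves roughly ten times as many brain genes as microbiota treatment does. For an expression comparison, I'd sample many cages randomly, check hydrocarbons against hive nurses and foragers, and pilot balancing if states were mixed.

But I'm only reading coding sequences. State doesn't alter those, and either kind of bee will supply plenty of these transcripts. I'll skip classification, extract the RNA, sequence it and align as usual.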